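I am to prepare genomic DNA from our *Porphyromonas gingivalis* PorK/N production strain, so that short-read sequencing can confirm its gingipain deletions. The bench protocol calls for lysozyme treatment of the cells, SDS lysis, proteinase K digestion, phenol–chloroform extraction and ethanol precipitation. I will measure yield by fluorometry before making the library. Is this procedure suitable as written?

Seeing lysozyme ahead of lysis reminds me of ring purification. There, in at least one *P. gingivalis* strain, a protocol with that order leaves PorK/N swamped by OmpA-like proteins, and the answer is to digest and wash the high-speed pellet after lysis. But that problem concerns separating one protein assembly from other proteins. Here I am keeping only DNA, and proteinase K and phenol will dispose of rings and OmpA-like proteins alike. The lysozyme just has to help open the cells. I will follow the bench protocol unchanged.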